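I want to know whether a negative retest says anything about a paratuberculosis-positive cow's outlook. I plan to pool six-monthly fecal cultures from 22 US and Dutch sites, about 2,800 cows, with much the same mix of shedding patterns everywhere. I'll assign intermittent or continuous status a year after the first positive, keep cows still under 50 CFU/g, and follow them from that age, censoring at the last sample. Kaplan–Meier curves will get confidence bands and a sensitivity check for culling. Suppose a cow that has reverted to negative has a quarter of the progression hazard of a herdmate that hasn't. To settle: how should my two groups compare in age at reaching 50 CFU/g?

Status is fixed before follow-up begins, and each cow enters the risk set at her age on that date, so neither group gets credit for the time needed to classify it.

Could pooling farms manufacture a difference? That would require intermittent shedders to be concentrated on farms where progression is slow anyway. The mix of patterns is much the same everywhere, so fast and slow farms contribute similarly to both groups. The fourfold difference also holds between herdmates. Variation among farms may soften the pooled ratio somewhat, but the ordering should stand.

With a quarter of the hazard, the intermittent group's progression-free fraction is roughly the fourth root of the continuous group's. When half the continuous shedders have reached 50 CFU/g, roughly 16% of intermittent shedders will have done so. Their median may never be reached during follow-up.

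Intermittent shedders should therefore reach 50 CFU/g at older ages, with fewer getting there by any given age and a clearly higher Kaplan–Meier curve. A negative retest signals a better outlook.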